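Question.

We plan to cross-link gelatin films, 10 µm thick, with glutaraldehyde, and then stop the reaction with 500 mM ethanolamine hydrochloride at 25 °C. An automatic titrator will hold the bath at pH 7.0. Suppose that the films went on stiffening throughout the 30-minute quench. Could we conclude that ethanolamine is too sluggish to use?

Model answer. Drifting pH is the obvious worry, but the titrator prevents it.

However, only one very forceful setting is being tried. Useful output often peaks at moderate drive, because pushing harder brings something unhelpful along. Thick water-attracting coatings on implants can provoke more scarring than none, probably through roughness, while very thin ones can prevent it.

Here the extra amine brings salt, so we might reject a reagent that works at a lower dose. With 15 mM glutaraldehyde, lysine hydrochloride develops colour fastest near 50 mM, and more slowly at 200 than at 20 mM, probably because of salt. For ethanolamine this is only a suspicion.

Before concluding anything, compare 20, 50, 100, 200 and 500 mM, plus 50 mM with 450 mM NaCl. If that control behaves like 500 mM, salt contributes. Follow residual aldehyde over time, judging speed separately from final conversion, and confirm that stiffness holds steady after quenching and washing.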